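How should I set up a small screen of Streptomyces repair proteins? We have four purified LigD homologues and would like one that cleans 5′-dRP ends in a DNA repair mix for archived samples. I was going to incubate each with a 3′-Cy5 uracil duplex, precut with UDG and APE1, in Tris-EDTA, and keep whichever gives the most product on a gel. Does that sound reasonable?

DNA cut this way lacks one nucleotide beside the dRP, and B. subtilis LigD, unlike Pol β, shows release only after that nucleotide is replaced. Tris-EDTA could therefore make you reject good candidates. Your homologues may differ, so test each in EDTA-free buffer with 0.6 mM MnCl₂, with and without 10 µM of the dNTP or NTP complementary to the exposed base. Also try a gapless nick, using UDG to convert an extra, unpaired, 5′-phosphorylated deoxyuridine on the downstream strand into dRP. Include adenylated and alkali-resistant sealed products when ranking them.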